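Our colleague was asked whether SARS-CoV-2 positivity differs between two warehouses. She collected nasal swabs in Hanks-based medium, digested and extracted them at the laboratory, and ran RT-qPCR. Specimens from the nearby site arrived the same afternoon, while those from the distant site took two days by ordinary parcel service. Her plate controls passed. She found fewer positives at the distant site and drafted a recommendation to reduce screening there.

A positive result arises only when enough RNA survives the trip from nose to assay. Nasal secretions contain RNases, and Hanks-based medium does not stop them. Here the site with fewer positives also had the longer journey, so decay could be posing as lower prevalence. Plate controls cannot exclude that.

She should hold the recommendation and resample both sites with tubes loaded beforehand with proteinase K, at 0.4 mg/mL in 1 mL of nuclease-free water. There is no need to reserve the enzyme for the bench, since this solution can be shelved for around a fortnight. Simply adding it to her current medium would be a poor substitute.

Within three days of swabbing, she should incubate the still-sealed tubes at 37°C and then 75°C, for 30 minutes each, and purify the RNA. This also spares her from opening untreated specimens, although infectious precautions apply until inactivation is validated.

The improvement in detection is unknown, and hot shipping is untested. She should first check weakly spiked nasal fluid under her worst parcel conditions and confirm performance on paired patient swabs.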